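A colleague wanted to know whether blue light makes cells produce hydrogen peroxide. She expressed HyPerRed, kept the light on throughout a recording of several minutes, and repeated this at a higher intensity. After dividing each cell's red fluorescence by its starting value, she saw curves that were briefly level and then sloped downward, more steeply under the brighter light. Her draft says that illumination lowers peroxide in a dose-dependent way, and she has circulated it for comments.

The draft's conclusion does not follow, because these curves can also occur while peroxide is rising. Although HyPerRed emits red light, blue light bleaches it. Oxidation offers at most about a doubling of brightness, while the bleaching loss keeps growing. The two may cancel for the first couple of minutes, after which the trace drops. Brighter light can thus give both more peroxide and a lower curve.

What she needs to find out is whether the sensor fades less than a version that cannot respond. Fitting a decay to her existing curves will not answer this, since the fit would absorb real signal. I recommend the following steps.

1. Repeat the recordings alongside cells expressing the peroxide-insensitive C199S variant, at both intensities and with identical settings and timing. This is the essential addition.
2. For both probes, divide each cell's median fluorescence by its value before illumination to obtain f(t).
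3. For each sensor cell, calculate R(t) = f_sensor(t)/mean[f_C199S(t)], using controls from the same time and intensity. For illustration, 0.65 divided by 0.50 gives 1.3, a positive response despite a 35% raw loss.
4. Plot mean R with its uncertainty next to both uncorrected traces. If light drives peroxide production, R should climb above 1, and further at the higher intensity.
5. Test sensor against control on the per-cell values from step 2. Use a Mann–Whitney test if bright cells skew the distribution.
6. Add peroxide under minimal illumination, for example 0.4 mM for yeast, and confirm that only the active sensor brightens.
7. If a source is suspected, such as the yeast oxidase Pox1, remove it. The corrected light response should shrink while the response to added peroxide remains.

The revision should state that R assumes equal bleaching of the probes and does not give concentrations. The length of the level phase has little published support, so she should measure it and the fading rate herself.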